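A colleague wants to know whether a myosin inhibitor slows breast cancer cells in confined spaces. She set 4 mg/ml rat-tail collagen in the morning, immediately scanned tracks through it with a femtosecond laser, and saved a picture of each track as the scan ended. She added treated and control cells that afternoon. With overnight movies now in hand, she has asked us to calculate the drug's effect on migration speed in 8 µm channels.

A quick calculation would report speeds in open channels when the cells probably faced closed ones. Newly gelled collagen shuts as the laser's bubbles collapse, and her pictures were taken too early to show this.

She should repeat the experiment, holding the set gels hydrated for roughly 24 hours before scanning. Once bubbles clear, she should confirm lumens by confocal reflectance and passage of 0.5 µm beads, and only then seed and compare speeds. That waiting time is supported only qualitatively, so these checks also establish whether it suits her batch.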